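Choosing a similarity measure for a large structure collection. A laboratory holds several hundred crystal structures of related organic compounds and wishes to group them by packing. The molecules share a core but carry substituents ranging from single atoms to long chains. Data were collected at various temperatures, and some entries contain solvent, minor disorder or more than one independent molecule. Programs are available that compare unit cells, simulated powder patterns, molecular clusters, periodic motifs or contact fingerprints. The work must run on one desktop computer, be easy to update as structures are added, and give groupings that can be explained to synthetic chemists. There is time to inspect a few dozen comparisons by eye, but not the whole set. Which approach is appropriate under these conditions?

Use molecular cluster comparison on the shared core alone. It tolerates different substituents and temperatures, and produces overlays that chemists readily understand.

Remove solvent, keep the major disorder component and use each independent molecule as a starting point. Compare 20-molecule clusters at tolerances of 20% and 20° through the CSD Python API, or use CrystalCMP as a free alternative. For elongated or flat molecules, the default 15 can lie within one double layer and miss different stacking. Group hierarchically by the number matched, using RMSD to break ties. The first run may take days, but storing results means that additions need only their own comparisons.

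Spend the manual checks on borderline pairs and one representative overlay per group, rerunning these with 30 molecules if the desktop allows and keeping solvates flagged.

XPac is better if shared chains or layers matter most. It also cross-checks isostructurality, but confirm that a three-dimensional match includes every molecule, since it can match only alternate ones. Cells and powder patterns suit finding near duplicates, while contact fingerprints would largely reflect the substituents.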